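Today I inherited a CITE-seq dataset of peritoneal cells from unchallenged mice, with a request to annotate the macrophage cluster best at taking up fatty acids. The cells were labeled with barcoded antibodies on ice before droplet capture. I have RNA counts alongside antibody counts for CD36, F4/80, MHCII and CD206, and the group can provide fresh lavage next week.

My first instinct is to trust protein over RNA, but those antibody counts only describe the outside of a chilled cell. MHCII-high macrophages gain surface CD36 within 20 minutes at 37 °C. Sequencing the tag won't cure the reversal that cold staining produces: the bigger F4/80-high residents bind more antibody, while MHCII+CD206+ cells take up more fatty acid.

So I'll compare Cd36 and Pparg RNA between clusters, expecting both to favor MHCII+ cells. On fresh, permeabilized cells I'll check CPT1A and SDHA against ACC1 and G6PD. If the catabolic enzymes side with the RNA, I'll overrule the tag.

The annotation stays provisional until I have flow measurements after 20 minutes at 37 °C with 5 µM BODIPY C16, paired by mouse. Including TMRM and MitoTracker Deep Red should reveal higher potential at similar mass in the high-uptake subset.

I also want warmed divided by chilled CD36 intensity, background removed, for each subset. Above one would suggest that cold labeling understates availability. Internalization would still be conjecture, and CD36 dependence would need blockade or deletion.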